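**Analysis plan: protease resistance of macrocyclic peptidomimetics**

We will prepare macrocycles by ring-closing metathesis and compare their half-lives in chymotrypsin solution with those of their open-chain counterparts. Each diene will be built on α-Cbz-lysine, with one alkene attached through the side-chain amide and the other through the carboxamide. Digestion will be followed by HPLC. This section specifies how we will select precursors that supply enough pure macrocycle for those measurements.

**Rationale.** If a diene closes poorly, we will evaluate temporary 2,4-dimethoxybenzyl (Dmb) substitution, without assuming that its two amides are equivalent. For solution-phase phosphonate olefination to Cbz-protected, 12-membered syringolin B-type lactams, Dmb on the lysine ε-nitrogen improves yields to around 80–90%. The same group on the aldehyde-side amide leaves at least one such precursor unable to close. Picking a site by convenience can therefore waste a synthesis. Whether either effect carries over to metathesis is unknown, so scale-up will depend on a direct comparison.

**Procedure.**

1. We will first cyclize each unsubstituted diene on a small scale. Those giving adequate monomer will proceed unchanged.
2. For the remainder, we will reductively aminate α-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents), acetic acid (1.1 equivalents) and NaBH₃CN in methanol (40 °C, overnight). A pilot reaction will set the reductant loading.
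3. We will then acylate the ε-nitrogen with the alkenoic acid and couple the second alkene fragment.
4. Each ε-Dmb diene will be run alongside its parent, using identical catalyst loading, solvent, dilution, temperature and time.
5. LC-MS will identify cyclic monomer, dimer and remaining diene. Loss of starting material will not count as success, since oligomerization also consumes it.
6. Crude NMR with a weighed internal standard will provide the endpoint. Fractional yield equals (monomer integral per proton ÷ standard integral per proton) × (moles of standard ÷ moles of diene charged).
7. A portion of each Dmb macrocycle will be exposed to 9:1 TFA/thioanisole for 4 hours at 50 °C to confirm that it tolerates deprotection. Because Cbz is also lost, all compounds will receive the same α-amine cap before digestion. No assay sample will retain Dmb, which could itself alter proteolysis.

**Decision rule.** We will adopt ε-Dmb wherever it gives clearly more cyclic monomer and can be removed cleanly. In every other case, we will continue with the unsubstituted diene.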